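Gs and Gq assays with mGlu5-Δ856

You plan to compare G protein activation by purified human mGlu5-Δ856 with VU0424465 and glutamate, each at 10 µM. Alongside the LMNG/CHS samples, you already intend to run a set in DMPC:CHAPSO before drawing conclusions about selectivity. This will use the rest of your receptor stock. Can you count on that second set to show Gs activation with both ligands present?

Yes, provided that your proteins are active. This is the construct and ligand pair for which the rescue is established. In LMNG/CHS, glutamate removes the Gs response produced by VU0424465 and increases the Gq response. In bicelles, the receptor activates Gs with both ligands present.

1. Prepare bicelles at 12%, with DMPC:CHAPSO at 2.8:1. Keep to this formulation, because it restores the response. Nanodiscs and liposomes are unproven substitutes.

2. Take the bicelle and detergent samples from the same receptor stock. Otherwise, a difference between batches could pass for an effect of lipid.

3. Give each G protein four treatments in each environment: no ligand, VU0424465, glutamate and both. These sixteen conditions provide the baselines and show what each ligand contributes.

4. Add a receptor-free bicelle blank. It reveals any signal that arises from the other components.

5. Combine 20 nM receptor with 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS, and follow fluorescence at 15 °C for 10 minutes. Identical settings make the two sets comparable.

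6. Check that VU0424465 alone gives similar Gs and Gq signals in detergent. This confirms that the proteins work. It cannot replace the bicelle set, because it shares the environment in which the pair's Gs response disappears.

7. Compare the pair's Gs:Gq ratio in bicelles with the ratio for VU0424465 alone in bicelles. This matters because the reason for the rescue is still open. Lipid might support receptor function, or it might boost coupling generally and expose weak Gs activation by a pair that favors Gq.

Commit the remaining stock to this design. Use the recovered response to reject complete exclusion of Gs by the purified receptor, and use the ratios to decide whether to report a preference for Gq.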